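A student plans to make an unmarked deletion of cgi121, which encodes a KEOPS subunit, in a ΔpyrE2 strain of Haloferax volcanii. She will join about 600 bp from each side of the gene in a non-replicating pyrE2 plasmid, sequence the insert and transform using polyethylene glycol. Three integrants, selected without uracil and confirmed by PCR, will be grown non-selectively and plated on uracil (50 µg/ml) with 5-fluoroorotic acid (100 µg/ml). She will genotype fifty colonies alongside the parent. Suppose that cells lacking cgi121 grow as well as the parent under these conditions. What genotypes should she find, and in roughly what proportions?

Let's follow the plasmid. It cannot replicate, so growth without uracil selects cells that have integrated it through one of the flanks. We then have an intact cgi121 and a deletion allele on either side of the vector. During non-selective growth, a second crossover occasionally removes the vector, and 5-fluoroorotic acid selects the cells that have lost pyrE2. Leaving through the flank used for entry restores the wild type, while leaving through the other gives the deletion. With equal flanks and no growth penalty, we expect similar numbers of each.

Could a faulty construct or awkward recombination give us only wild type, making the gene look essential? The insert is sequenced and integration is confirmed, so we know that the construct is right and the locus recombines. One flank may be favoured, but the bias would have to be severe to hide the deletion. Even if only one excision in ten gave it, the chance of missing it in fifty independent colonies would be about half a percent. Colonies from one culture can be siblings, but using three integrants cushions that, and nothing suggests such a bias between two 600 bp flanks.

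We should also consider that Haloferax carries many chromosome copies, so a colony could contain both alleles. However, resistance requires losing functional pyrE2 from essentially every copy, and segregation and gene conversion tend to make the copies uniform. Mixed colonies should be a minority that we can resolve by restreaking.

So she should find both restored wild type and clean deletions, roughly 25 of each, with a split such as 15 to 35 being unsurprising. Both will be ΔpyrE2 uracil auxotrophs lacking the vector. Primers outside the flanks will give either the parental band or one shorter by the deleted length, and an internal cgi121 PCR should be negative in the deletions she keeps.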